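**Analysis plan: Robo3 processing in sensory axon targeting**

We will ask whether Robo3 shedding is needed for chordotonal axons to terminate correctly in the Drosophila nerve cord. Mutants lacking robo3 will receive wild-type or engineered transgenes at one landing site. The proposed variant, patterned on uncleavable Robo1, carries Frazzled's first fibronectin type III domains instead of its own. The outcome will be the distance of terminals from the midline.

We will exclude the proposed variant, because in culture it retains Robo3's cleavage pattern and loses detectable binding to RPTP69d, which elevates surface Robo3. We will instead map the cut and try small changes around it.

Candidates will be compared with wild type in cells, with and without RPTP69d. Eligibility requires reduced ectodomain release on blots of medium and lysates, preserved co-immunoprecipitation, and a preserved RPTP69d-driven increase in surface-biotinylated Robo3 divided by input. We will attribute targeting defects to shedding only for eligible variants whose reduced cleavage is confirmed in neural tissue.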